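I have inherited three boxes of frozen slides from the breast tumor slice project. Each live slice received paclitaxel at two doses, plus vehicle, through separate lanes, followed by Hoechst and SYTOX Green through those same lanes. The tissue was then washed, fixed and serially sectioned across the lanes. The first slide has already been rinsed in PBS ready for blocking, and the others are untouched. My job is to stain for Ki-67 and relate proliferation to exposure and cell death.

I need to stop any more slides going into PBS. Both dyes can stay localized through fixation and cutting, then spread to all nuclei on wetting. Imaging them alongside Ki-67 could give me inflated lanes and count cells as dead that were alive at fixation.

I will thaw the untouched slides in a sealed container with desiccant, air-dry them in darkness, and scan both dyes and the tissue outline with nothing on the glass. Only when I can see bands at the device's spacing along the delivery surface will I start staining. The rinsed slide will have to borrow its map from the next dry section.

Afterward I will register each Ki-67 image to its dry scan by edges and holes, copy over the lane centers, and compare Ki-67 area per tissue area in equally sized paclitaxel and vehicle strips. All SYTOX measurements will come from the dry scans.

The spreading is known only qualitatively, so I cannot assume that a brief rinse is harmless. I will photograph one spare dry, wet it, and look again.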